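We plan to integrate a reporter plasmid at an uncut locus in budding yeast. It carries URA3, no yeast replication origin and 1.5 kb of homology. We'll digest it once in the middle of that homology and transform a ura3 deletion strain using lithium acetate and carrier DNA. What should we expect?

You're opening the DNA before delivery, which hurts if losses on the way outweigh the benefit of free ends. That may be why, in one electroporated human fibrosarcoma line, pre-cut donor gives about a third of the colonies of donor cleaved inside the cell, and targets poorly.

Your host, however, is budding yeast, where the balance is well established. A break within the homology greatly stimulates integration and directs the plasmid to the matching locus. Expect many more transformants than uncut plasmid would give, mostly at the intended site. Digest to completion, transform as planned, select without uracil, and confirm a few colonies by the usual junction PCR.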